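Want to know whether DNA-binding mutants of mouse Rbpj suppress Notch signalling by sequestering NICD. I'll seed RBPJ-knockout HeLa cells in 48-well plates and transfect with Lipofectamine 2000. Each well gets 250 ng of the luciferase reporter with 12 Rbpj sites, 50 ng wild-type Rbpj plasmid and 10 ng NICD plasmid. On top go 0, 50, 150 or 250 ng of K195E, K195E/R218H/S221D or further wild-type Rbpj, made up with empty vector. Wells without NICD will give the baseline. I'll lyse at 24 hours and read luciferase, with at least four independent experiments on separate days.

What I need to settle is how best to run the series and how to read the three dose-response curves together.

I'm borrowing a competition assay that works most simply for an activator, where extra wild type is harmless and only the defective protein inhibits. Rbpj only partly fits, because without NICD it can occupy sites and recruit corepressors. Excess wild type could therefore lower the signal itself. The knockout background helps by removing endogenous Rbpj, and the wild-type titration measures this behaviour directly.

Could expression burden mimic sequestration? Empty vector holds DNA at 560 ng per well, and the wild-type arm matches the added load of a nearly identical protein. To create a mutant-specific drop, a few substitutions would have to make the protein much more burdensome, which seems unlikely. For scale, if NICD is limiting and shared equally, an inactive competitor leaves roughly 50%, 25% and 17% of the signal at these doses.

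I'd run the series as planned, with constant lipid, all three arms on each plate, matching wells without NICD, and a blot confirming comparable Rbpj and steady NICD levels. I'd normalise to each day's zero-addition well and examine the baselines separately, since fold induction can hide changes in repression.

I'd then compare mutants with wild type at each dose. Mutant curves falling below a flat or rising wild-type curve support sequestration and exclude general burden. I'd expect the triple mutant to suppress at least as strongly as K195E, whose residual DNA binding may permit some activation. If all three fall together, the result is inconclusive, since wild type can also compete for limiting NICD. Rescue with extra NICD, or loss of suppression after disrupting the mutant's NICD binding, would confirm the mechanism.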